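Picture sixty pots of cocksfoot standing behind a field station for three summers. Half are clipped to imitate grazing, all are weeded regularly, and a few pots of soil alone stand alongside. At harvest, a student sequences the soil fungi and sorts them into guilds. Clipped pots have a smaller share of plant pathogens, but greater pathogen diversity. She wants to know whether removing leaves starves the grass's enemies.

Identify the fungi behind the difference, check their hosts, and repeat the analysis without them before you discuss starvation. Take each taxon's difference in mean relative abundance between treatments and divide it by the guild's difference. A value near one means that taxon supplies nearly the whole net effect.

Why bother? Because the database never promised that these fungi attack cocksfoot. Old pots grow moss, weeding leaves it behind, and its parasites count as plant pathogens. You might object that a fungus missing from the soil-only pots must need the grass. But it might need something living in the grass's damp shade.

So our student fits abundance and diversity twice, with and without the top contributor and any specialists on other hosts. Both findings could disappear together, since knocking back one abundant fungus makes a community more even. That would make this a story about one fungus, whose relevance to cocksfoot depends on its host. A true cocksfoot pathogen still counts.

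Direct evidence for the moss route is limited, so she should also examine moss and grass tissues separately.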